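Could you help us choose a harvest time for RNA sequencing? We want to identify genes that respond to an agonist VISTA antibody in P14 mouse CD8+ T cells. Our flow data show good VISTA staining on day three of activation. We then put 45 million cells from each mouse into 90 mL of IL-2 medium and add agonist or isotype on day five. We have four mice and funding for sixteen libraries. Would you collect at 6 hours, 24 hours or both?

Your staining was done before the cells went into 90 mL, which takes them down to 0.5 × 10⁶/mL. Below around 3 × 10⁶/mL, mouse CD8+ blasts lose surface VISTA by the next day, so your agonist would probably arrive after its target had gone. Either harvest could then give an empty gene list. Kept dense, the cells should stay positive for at least the three days you need.

Collect at both times, but prepare as follows.

1. Rehearse the schedule with spare cells at 0.5, 1, 2, 3 and 5 × 10⁶/mL. Stain against an isotype on day three before replating, then on days four and six. Take the lowest density that leaves cells healthy and positive. The figure I quoted has only one laboratory behind it, and my plating and feeding suggestions are reasoned starting points.

2. Above all, change the day-three resuspension. Divide the live count by your chosen density. At 3 × 10⁶/mL, 45 million cells get 15 mL at most. Recalculate after any later wash or split.

3. Dispense 200 µL portions into flat-bottomed 96-well plates and pool wells at harvest. If you need bigger wells, also keep about 2 × 10⁶ cells/cm², as we don't know whether the cells need contact or something secreted.

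4. Inspect color and viability daily. Feed by swapping part of the medium, identically in both arms, with the total volume unchanged.

5. Add the antibodies in a small, equal volume so that both arms stay dense until collection.

6. Reserve untreated wells from each mouse for staining at dosing and at each harvest. Bound agonist could hide VISTA in treated wells. Submit RNA only if these checks are positive.

Four mice, two treatments and two times make sixteen libraries. Compare agonist with isotype at each time, including mouse as a blocking factor.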